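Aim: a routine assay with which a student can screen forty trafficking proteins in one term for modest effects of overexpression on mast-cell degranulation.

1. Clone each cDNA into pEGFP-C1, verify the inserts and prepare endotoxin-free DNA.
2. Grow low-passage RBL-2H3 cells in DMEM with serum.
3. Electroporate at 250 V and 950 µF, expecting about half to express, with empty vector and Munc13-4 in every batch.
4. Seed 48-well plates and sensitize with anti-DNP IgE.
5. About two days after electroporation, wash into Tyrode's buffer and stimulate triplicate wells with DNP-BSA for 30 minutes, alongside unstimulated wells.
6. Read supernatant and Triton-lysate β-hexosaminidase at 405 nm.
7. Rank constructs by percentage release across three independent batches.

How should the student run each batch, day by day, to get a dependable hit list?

The absorbance at 405 nm reports enzyme from every cell in the well, so I first need to consider how much comes from cells carrying the construct. If half express, a 30% inhibition moves release from an illustrative 40% to roughly 34%. If a large or mildly toxic fusion is expressed in only a fifth, release is roughly 38%, which is hard to distinguish from an inactive construct. The ranking could therefore follow transfection efficiency as much as biology, and three batches would reproduce that bias. Munc13-4 could show that a strong effect is detectable without establishing sensitivity to modest ones.

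My other worries are smaller. Unstimulated wells reveal leakage from damaged cells, percentage release corrects for cell number, and empty vector covers electroporation and GFP itself. Sorting green cells would remove the dilution, but doing so for forty constructs three times is burdensome. It is simpler to measure degranulation in individual cells.

I am fairly confident that the bulk assay risks missing and misranking modest effects, so I would make one change, replacing it with flow cytometry of surface CD63 gated on GFP. On day one, the student should electroporate a manageable set of constructs alongside empty vector and Munc13-4, then seed the plates. On day two, she should replace the medium and sensitize overnight with IgE. On day three, she should wash into Tyrode's buffer, stimulate for 30 minutes alongside unstimulated wells, then chill, gently detach and stain the cells with a viability dye and a far-red antibody to rat CD63. For each well, she should compare live GFP-positive cells with their GFP-negative neighbors, subtracting each population's unstimulated signal, since overexpression could shift resting CD63. She should then normalize that comparison to empty vector at similar GFP brightness and rank constructs across three independent batches.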